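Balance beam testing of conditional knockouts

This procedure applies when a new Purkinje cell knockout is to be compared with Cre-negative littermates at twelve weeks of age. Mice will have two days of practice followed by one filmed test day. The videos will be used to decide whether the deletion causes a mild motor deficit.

Most people start by comparing crossing times, but fast crawling makes these look normal in at least one mildly impaired line.

1. Test 12, 10, 8 and 6 mm beams, because deficits can depend on diameter.
2. Mark every trial blind as walked, crawled or failed, to capture what timing misses.
3. Tabulate times and slips by genotype and style for each beam. Laboratories' findings differ, so each line needs checking.
4. If knockouts walk less often at normal speeds, adopt walks divided by attempts as a main endpoint.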